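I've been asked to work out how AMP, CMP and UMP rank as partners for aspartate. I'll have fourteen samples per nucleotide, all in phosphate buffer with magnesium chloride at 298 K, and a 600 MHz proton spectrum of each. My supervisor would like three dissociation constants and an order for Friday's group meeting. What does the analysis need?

Above all, I must fit each resolved, nonexchanging proton on its own before combining anything. With aspartate, AMP looks tighter through H2 than through H8, and such differences can reorder nucleotides. UMP tends to lead anyway, but I need the whole order.

I'll use δ = δ₀ + Δδmax·L/(Kd + L), with L as aspartate concentration, provided Kd is far above the nucleotide concentration. Otherwise I need the quadratic form.

Should big, saturating shifts contradict each other, they get separate entries, and I check pH, magnesium and referencing. Should everything agree apart from small or nearly straight responses, I'll share one Kd across each nucleotide's protons, leave their baselines and amplitudes free, and show the spread. Then I'll drop each proton and rerank, flagging values that rest on one good curve.

Is the shared value sure to be right? No. The approach performs well for cyclodextrins and proteins, but its accuracy for amino acids binding nucleotides remains unsettled.

If an informative omission flips the order, I'll name that proton and request another technique. On Friday I'll claim only gaps that exceed their uncertainty and outlast every informative omission.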